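Glance at a patient's fibroblasts with no staining for the copper pump ATP7A, and you might say that the protein has been degraded. A Western blot may show a normal amount. The microscope sees the pump mainly when it is packed into the Golgi, and misses it when dispersed. Any method that needs its target to do something further will overlook the targets that don't.

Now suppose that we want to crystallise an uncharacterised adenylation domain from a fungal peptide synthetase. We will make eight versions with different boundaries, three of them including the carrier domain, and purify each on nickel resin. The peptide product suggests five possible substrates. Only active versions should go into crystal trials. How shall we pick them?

We are about to discard things on the word of one test, so ask what further behaviour that test requires. Most people would choose ATP-pyrophosphate exchange. Just as staining needs the pump to congregate, exchange needs the adenylate to be converted back to ATP. A perfectly functional domain can give no counts, probably because that return is negligible. Our eight versions share an active site, so all might fail together, and we would spend months moving boundaries that were fine.

Begin with exchange if you like, but reject nothing for silence until you have tried all five substrates by hydroxylamine trapping. It reports the forward reaction alone. Give 10 µM protein 16 hours at 30 °C with substrate, ATP, magnesium and 150 mM hydroxylamine. Add acidic ferric chloride, read at 540 nm, and keep versions that clearly beat their controls. Then verify loading on a phosphopantetheinylated carrier by intact mass. Hold amino acid and ATP near two equivalents, or you may find several residues where you expected one.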